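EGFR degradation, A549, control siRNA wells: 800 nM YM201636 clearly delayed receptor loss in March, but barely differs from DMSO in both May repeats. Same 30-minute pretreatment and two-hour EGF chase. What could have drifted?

My best bet is that the YM201636 stock has lost strength through precipitation or repeated thawing. In order of likelihood:

1. The effective dose has fallen. Make fresh stock in dry DMSO and freeze single-use aliquots. YM201636 can also precipitate with leftover transfection reagent, so check whether your siRNA reagent or washing changed, and wash all wells at least three times with complete medium before dosing.
2. The cells or serum have changed. Return to March's passage, serum lot, confluence and starvation conditions.
3. The EGF has weakened. If May's DMSO wells retain more receptor than March's, suspect this first and replace it.

To separate these quickly, compare old and fresh drug at 800 nM for the extent of vacuolation after two hours. If fresh drug works better, it's the stock. If neither works, thaw earlier cells. If both work equally, repeat with fresh EGF, sampling at 0, 30, 60 and 120 minutes, since one endpoint can miss a delay. Include 100 nM apilimod as an independent control.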